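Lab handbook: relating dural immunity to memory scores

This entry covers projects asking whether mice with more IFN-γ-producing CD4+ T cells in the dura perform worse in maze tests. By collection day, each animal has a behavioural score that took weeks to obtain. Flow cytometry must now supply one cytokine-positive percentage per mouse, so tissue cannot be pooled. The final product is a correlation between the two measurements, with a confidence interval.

Percentages based on few cells are noisy, and dura's scarce immune cells reportedly die more readily when stimulated after digestion. Such noise tends to weaken correlations, so always stimulate before digesting for this assay.

1. Pilot both orders on matched spare duras, recording viability, live CD4+ totals and signal above unstimulated tissue. The claimed benefit is unquantified and comes from one lab.
2. Culture each dura intact for 4 hours at 37°C in 5% CO₂, using RPMI, 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A. Keeping it whole here is the key to retaining live cells.
3. Follow with 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C to free the cells.
4. Disperse, filter, wash and stain, applying viability dye before fixation so that dead cells can be excluded.
5. Calculate √(p(1−p)/n) for each positive fraction p among n cells, to show its counting error.
6. Correlate the fractions with maze scores. If counting errors rival the spread between mice, treat a weak correlation as inconclusive.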